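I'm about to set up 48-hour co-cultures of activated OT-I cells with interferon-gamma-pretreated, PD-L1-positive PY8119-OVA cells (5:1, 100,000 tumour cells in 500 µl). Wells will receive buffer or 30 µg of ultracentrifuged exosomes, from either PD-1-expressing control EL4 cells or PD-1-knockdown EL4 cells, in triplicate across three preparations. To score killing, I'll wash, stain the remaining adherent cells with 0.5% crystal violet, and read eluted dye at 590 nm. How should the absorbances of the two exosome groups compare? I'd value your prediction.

Crystal violet will mainly report surviving adherent tumour cells, since most OT-I cells and dead targets wash away. PD-1 on the control exosomes can bind tumour PD-L1 and leave less available to inhibit your T cells, so those exosomes should increase killing.

The exosomes could also slow tumour growth or cause detachment directly at 60 µg/ml. However, both groups receive the same dose from the same parent line, so general toxicity and co-pelleted material should largely cancel between them, although they would not cancel against buffer. To mislead you, the knockdown would have to change that toxicity enough to rival the effect on T-cell killing. There is little reason to expect this, as binding PD-L1 is not ordinarily lethal to a tumour cell. Tumour-only wells with each preparation would confirm it.

The other consideration is dynamic range, because activated OT-I cells at 5:1 can kill extensively in 48 hours. Interferon-gamma raises antigen presentation as well as PD-L1, but it does so equally across groups. The comparison would be lost only if nearly all targets died without help, which you would see as buffer wells reading close to blank.

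I expect lower absorbance at 590 nm with the PD-1-expressing control exosomes than with the knockdown exosomes, reflecting greater T-cell killing. The knockdown group should lie near buffer, or somewhat below it if residual PD-1 remains.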